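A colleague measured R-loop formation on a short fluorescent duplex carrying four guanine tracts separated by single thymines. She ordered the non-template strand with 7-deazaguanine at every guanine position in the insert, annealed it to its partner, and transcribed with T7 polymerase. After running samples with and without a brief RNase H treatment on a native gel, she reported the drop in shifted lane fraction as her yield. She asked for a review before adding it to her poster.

Her calculation can stand. Subtraction becomes misleading when a stable G-quadruplex in the displaced strand lets some R-loops outlast mild digestion. That protection varies between laboratories and is worth checking with a time course wherever the strand can fold.

Her closely spaced tracts would ordinarily raise the question, but 7-deazaguanine lacks the ring nitrogen that guanine quartets need for hydrogen bonding. Her displaced strand therefore cannot form the quadruplex. Loss of signal with RNase H is a sensible measure for this construct, and she can use the yield as calculated.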